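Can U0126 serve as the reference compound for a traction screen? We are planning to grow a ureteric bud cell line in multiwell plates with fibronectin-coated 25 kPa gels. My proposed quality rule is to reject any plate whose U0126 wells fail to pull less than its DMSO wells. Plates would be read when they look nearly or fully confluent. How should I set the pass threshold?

Your rule could reject perfectly good plates just because their sheets are closed. With this line and substrate, U0126 wells read below DMSO at about 80% coverage and above DMSO at 100%. Expect the vehicle baseline to be close to three times higher at 80%, with treated wells reading about the same in both states. A reversed ratio therefore need not mean that the drug or plate has failed.

Calibrate with plates carrying four conditions: DMSO and U0126, each seeded at two densities to reach about 80% and 100% together. Use one passage and gel batch per run, with equal dosing time. Record coverage, cells per area and root mean square traction over the covered area. Repeat independently, and inspect the absolute values before calculating ratios, so that you can see which wells are shifting.

Then set a separate acceptance range for each coverage. Run the screen at one stated coverage using its own range, and retest hits against vehicle at both before describing them as raising or lowering traction in general.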